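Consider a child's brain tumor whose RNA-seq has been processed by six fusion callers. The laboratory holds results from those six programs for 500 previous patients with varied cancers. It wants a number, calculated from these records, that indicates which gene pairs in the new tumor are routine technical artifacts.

Suppose caller i falsely reports a pair with probability eᵢ. Assuming independence, some caller reports it in a negative patient with probability 1 − ∏(1 − eᵢ), which is at least the largest eᵢ. Thus the worst caller can make even a true driver appear common. Reaching k votes instead requires k coincident errors.

So retain caller identities, require k votes in the new tumor (try three), and then calculate F = (previous patients with at least k votes in one sample)/500. Reject F > 0.10, provided real drivers are much rarer. Since callers can share errors, check this argument against per-caller frequencies and confirmed positives.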